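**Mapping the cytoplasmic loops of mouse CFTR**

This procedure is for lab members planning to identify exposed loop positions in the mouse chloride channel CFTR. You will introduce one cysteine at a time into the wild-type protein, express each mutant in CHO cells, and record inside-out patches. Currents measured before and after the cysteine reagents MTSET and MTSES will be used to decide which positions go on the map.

Test wild-type mouse CFTR before any mutant. In inside-out HeLa patches, human C832A-CFTR with no added cysteine gains two- to threefold current from MTSET and is strongly, irreversibly inhibited by 50 µM MTSES. Findings vary among laboratories, but if your channel behaves similarly, buried positions would look exposed.

1. Give separate wild-type patches 50 µM reagent or vehicle, with ATP throughout, to distinguish reagent effects from drift.
2. Wash, then divide final by initial leak-subtracted current, to measure lasting change.
3. Treat mutants identically, so the ratios are comparable.
4. Map only positions whose ratios clearly differ from wild type's.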